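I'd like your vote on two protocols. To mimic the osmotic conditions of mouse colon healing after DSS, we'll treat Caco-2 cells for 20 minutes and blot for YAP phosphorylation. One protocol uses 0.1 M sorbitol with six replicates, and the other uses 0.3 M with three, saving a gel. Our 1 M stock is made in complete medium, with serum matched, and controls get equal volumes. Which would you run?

Diluting the serum would ordinarily concern me with YAP, but your matched stock deals with it. The real issue is trading replication for stimulus strength. That bargain assumes that pushing harder merely enlarges the effect, when it may wake a second pathway that cancels or overturns it.

The healing colon supplies only about 100 extra mOsm/kg. Your cheaper protocol triples that, entering the range, from 0.2 M upward, where YAP gains inhibitory phosphate. You could save a gel and get the tissue's response backwards.

I'd run the first. At 0.1 M, an OXSR1-dependent response can reduce YAP phosphorylation and boost target expression. Use 222 µL of stock per 2 mL of medium, normalise phospho-S127 and phospho-S381 to total YAP, and assay CTGF and CYR61 RNA in spare wells.

Other groups have had mixed results, so test the direction in Caco-2 with one series of 0, 0.05, 0.1, 0.2 and 0.4 M at fixed density and time. Even if the change at 0.1 M is slight, keep your six replicates at that dose.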